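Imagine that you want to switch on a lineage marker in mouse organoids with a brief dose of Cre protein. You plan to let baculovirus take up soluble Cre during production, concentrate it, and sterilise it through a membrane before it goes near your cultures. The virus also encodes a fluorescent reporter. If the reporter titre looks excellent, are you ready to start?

You are not, because that number tells you that a gene arrives, and your experiment needs a protein to arrive. Those two things come apart. When baculovirus carries passively loaded fluorescent protein into cultured human cells, filtering the concentrated stock severely depresses protein delivery, yet the titre barely drops. Whether Cre in organoids suffers equally is unsettled, so you should regard that last membrane as a risk, and it is a cheap one to avoid.

Do your filtering while the virus is still dilute. Spin the culture at 4,000 × g for 10 minutes and put the supernatant through 0.45 µm PVDF. Then pellet at 80,000 × g for 90 minutes, and take up the pellet from each 35–38 mL in 1 mL of ice-cold sterile PBS, pH 7.4. You have no final barrier against contamination now, so use sterile tubes and open them in the cabinet.

Let marker switching count alongside titre whenever you judge a handling step, and put the resuspended virus on your organoids without filtering it again.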